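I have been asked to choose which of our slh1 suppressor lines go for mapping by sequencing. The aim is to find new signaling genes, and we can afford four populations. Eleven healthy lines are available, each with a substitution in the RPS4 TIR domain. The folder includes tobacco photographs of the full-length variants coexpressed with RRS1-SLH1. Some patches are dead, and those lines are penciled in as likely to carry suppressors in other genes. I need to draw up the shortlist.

The penciled choices assume that a dead patch clears RPS4. But an overexpressed receptor pair can still kill with a damaged TIR domain, so I could spend the budget rediscovering RPS4. Another effector would probably hide the same defects. What I most need is to see each TIR domain signal by itself.

1. I will put every substitution into RPS4 residues 1–250 with C-terminal GFP, to match the full-length set.

2. I will express these fragments in Nicotiana tabacum without partner or effector. Every leaf gets the wild-type fragment and GFP alone, and I will score at about three days.

3. I will run the full-length variants with RRS1-SLH1, and separately with RRS1 plus AvrRps4. Wild-type RRS1 stays out of the first mixture because it suppresses autoactivity.

4. I will sample both formats for immunoblots before collapse, since a scarce protein tells me little about signaling.

5. I will mark a variant as impaired if it accumulates normally but reproducibly kills less in either format. Failure in both is strongest, but fragment failure alone is enough to put that line's sequencing on hold. Only variants active in both are candidate passengers, and their lines head my shortlist.

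6. I will cross those candidates, and lines with conflicting results, to an rrs1 knockout and an rps4 rrs1 double knockout. Because slh1 is recessive, stunted, defense-expressing progeny from the first cross and healthy progeny from the second will show that the RPS4 mutation causes suppression. Such lines leave the list.

The evidence for this masking is limited, and its cause is unsettled. The fragment might also flag changes that a plant tolerates, so I will include a known neutral variant if we have one. The sequencing order can wait for the crosses.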